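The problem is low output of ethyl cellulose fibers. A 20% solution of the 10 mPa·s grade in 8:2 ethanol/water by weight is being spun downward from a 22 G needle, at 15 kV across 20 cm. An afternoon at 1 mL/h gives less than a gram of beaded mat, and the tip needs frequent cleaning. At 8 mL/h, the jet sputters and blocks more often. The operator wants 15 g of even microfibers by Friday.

Most people would turn the pump back down and spin for longer, expecting anything faster to land wet. That preserves both the clogging and the beads, because a slow feed dries at the tip.

Raise the feed much further instead. In a fume hood, with the collector grounded, try 30, 60, 100 and 150 mL/h, checking that the pump does not stall. Jetting may stay intermittent through 60 mL/h. At 100–150 mL/h, expect the cone to retreat inside the needle and the jet to become steady. The flow probably outpaces tip drying, while ethanol loss in flight may solidify the polymer before it lands.

Vacuum-dry and weigh a ten-minute collection from each setting, then inspect it by electron microscopy. Use the highest rate that reliably gives a steady jet and separate fibers without beads. They should be porous, several micrometers wide and more even than before, and 15 g should take roughly an hour or less.

Expect a weaker mat. These rates come from a single formulation and rig, so confirm them on yours.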